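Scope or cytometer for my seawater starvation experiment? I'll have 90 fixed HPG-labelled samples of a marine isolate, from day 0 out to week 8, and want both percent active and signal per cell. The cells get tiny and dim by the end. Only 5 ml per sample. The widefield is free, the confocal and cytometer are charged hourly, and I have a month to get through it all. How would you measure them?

I'd use the widefield. Tiny, dim cells can disappear into a cytometer's noise, biasing both measurements just when starvation gets interesting, and the confocal adds little for cells this flat.

Try day 0, week 8 and killed controls first. Filter enough for 50 to 150 cells per field (about 1 ml at a million cells per ml on a 25 mm, 0.2 µm polycarbonate filter), using 0.1 µm pores if cells pass through. Click a quarter with a bright picolyl azide, counterstain with DAPI and freeze the rest. Skip agarose embedding, which can raise background. If week 8 cells still fade into the membrane's glow, dry the clicked piece face down on a slide coated with 3% gelatine and peel it off, leaving the cells behind. Check recovery with DAPI, and treat all time points alike.

Image at least 500 cells over ten or more fields at 100x. Keep settings fixed, with day 0 just below saturation, adding a second, longer exposure throughout if needed. Outline cells in DAPI and call them positive above the 99th percentile of the killed controls. Report background-subtracted integrated intensity alongside cell area, since shrinkage alone can lower the total.

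At 20 minutes each, that's about 30 hours of imaging, comfortably within your month. Mix time points across staining batches and include a piece of one reference filter in each, so batch drift can't mimic starvation.

The cytometer is better if you need thousands of cells to resolve rare subpopulations. Pay for an hour first to check that week 8 counts match the microscope's after clicking and washing.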